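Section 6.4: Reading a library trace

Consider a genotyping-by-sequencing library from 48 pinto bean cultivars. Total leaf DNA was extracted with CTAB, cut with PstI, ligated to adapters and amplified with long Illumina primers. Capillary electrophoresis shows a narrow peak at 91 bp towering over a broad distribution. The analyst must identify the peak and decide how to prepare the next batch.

Although its size suggests primer dimer, this product most likely depends on mitochondrial DNA, to which the primers apparently anneal partially. Test that assignment with total, mitochondrial, nuclear, chloroplast and lambda DNA, plus water. Only the first two should yield it.

For suppression, dissolve organelle membranes in buffer containing 0.5% Triton X-100, collect nuclei at 200 g for 10 minutes and extract their DNA. Then discourage partial matches with about 24 cycles of 95°C and 72°C, for 20 seconds each. Judge success before gel selection, which conceals short products of any origin.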